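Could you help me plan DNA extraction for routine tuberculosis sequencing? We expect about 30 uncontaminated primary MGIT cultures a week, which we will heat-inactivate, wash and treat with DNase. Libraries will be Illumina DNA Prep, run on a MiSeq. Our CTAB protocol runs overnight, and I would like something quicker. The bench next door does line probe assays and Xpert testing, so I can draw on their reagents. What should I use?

Take the line probe bench's GenoLyse kit, and follow it with ethanol precipitation and beads. Although alkaline lysis sounds wrong for tagmentation, expect about four-fifths of reads to map, much as with CTAB. Leave the Xpert sample buffer alone, because its extracts fail library preparation even at high yield.

1. Lyse the treated cells from 5 mL of culture, extending the kit's 95°C step to 10 minutes. Keep lysate and pellet together until precipitation.
2. Spin at 21,000 × g for 10 minutes. Mix 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold 96–100% ethanol.
3. Hold at −20°C for an hour and spin for 10 minutes at 4°C. Wash with 70% ethanol, dry, and dissolve in 20 µL of water.
4. Clean with an equal volume of AMPure XP, and make libraries with 10 PCR cycles.

The evidence is limited, so split a few cultures, including a low-yield one, between this and CTAB. Amplify a 615 bp pncA fragment, and troubleshoot if there is no band. Otherwise sequence, and switch only if mapping and depth per read are comparable or better.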